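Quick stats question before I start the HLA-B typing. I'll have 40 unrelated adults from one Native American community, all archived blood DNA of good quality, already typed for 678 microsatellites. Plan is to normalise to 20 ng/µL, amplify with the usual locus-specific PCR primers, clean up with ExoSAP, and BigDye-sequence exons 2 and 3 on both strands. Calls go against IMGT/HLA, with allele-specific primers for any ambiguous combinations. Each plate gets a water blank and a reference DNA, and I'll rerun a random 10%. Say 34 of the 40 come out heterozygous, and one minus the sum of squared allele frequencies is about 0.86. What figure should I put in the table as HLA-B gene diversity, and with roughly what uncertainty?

The value 0.86 is biased slightly low because the allele frequencies come from only 80 chromosomes. Multiplying by 80/79 gives 0.871. The observed heterozygosity, 34/40 or 0.85, is a separate quantity.

The main laboratory risk is a primer mismatch that drops an allele and creates false homozygotes. However, random mating predicts about five homozygotes and six are seen, well within a sampling spread of about two. A hidden allele or two would shift diversity by roughly 0.01 or less. Substantial dropout is also unlikely because Native American HLA-B variants largely differ within the exons, while the usual primers sit in conserved flanking sequence.

The handling adds little risk. Good DNA at 20 ng/µL supplies thousands of copies of each allele, ExoSAP removes primers and nucleotides without favouring either duplex, and reading both strands covers uneven BigDye peaks.

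The sampling variance is approximately (4/80) × [Σp³ − (Σp²)²]. With Σp² = 0.14 and a plausible Σp³ of 0.025 to 0.03, the standard error is about 0.02.

The table should give unbiased gene diversity as 0.87 ± 0.02 (standard error, 40 individuals), with a rough 95% interval of 0.83 to 0.91. Bootstrapping individuals from the final genotypes will refine that interval.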